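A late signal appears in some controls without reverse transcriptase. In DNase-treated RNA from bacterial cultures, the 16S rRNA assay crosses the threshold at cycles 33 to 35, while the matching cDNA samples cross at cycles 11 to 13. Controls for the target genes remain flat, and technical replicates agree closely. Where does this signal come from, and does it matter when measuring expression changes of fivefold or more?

The signal most likely comes from a trace of genomic DNA that survived DNase treatment, and at this level it doesn't matter. A gap of at least 20 cycles means the background contributes about one millionth of the 16S signal or less, which cannot affect a fivefold change. Most bacteria carry several rRNA operons, so 16S can pick up DNA that single-copy target assays miss. Cycles 33 to 35 also represent just a few molecules, which explains why only some controls are positive.

The other likely source is bacterial DNA in the reagents. Polymerases and master mixes often contain a little, and broad-range 16S primers readily amplify it. Primer dimers are a third possibility if you use SYBR Green.

Your no-template controls and melt curves are the quickest way to distinguish these. Clean water controls, with the proper 16S melt peak in the no-RT wells, point to residual genomic DNA. The same peak at a similar Cq in water controls points to reagent background, while a lower-melting peak suggests dimers. Run four to six water wells, since one or two can easily miss something this sporadic.

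There is no need to repeat the extractions or the DNase treatment. A common acceptance rule is a gap of at least five cycles, equivalent to about 3% background, and ten cycles brings that down to 0.1%. If a future batch approaches those limits, repeat the DNase step for genomic DNA, replace the water and mix for reagent contamination, or lower the primer concentration for dimers. For these samples, simply report the gap and the negative target controls.

The early 16S Cq deserves more attention, because cycles 11 to 13 can overlap the default baseline window, often cycles 3 to 15. Make sure the baseline ends about two cycles before the curves rise, and next time dilute the cDNA a further hundredfold for that assay. Provided 16S shows no consistent shift between conditions at equal RNA input, you can go ahead with the analysis.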